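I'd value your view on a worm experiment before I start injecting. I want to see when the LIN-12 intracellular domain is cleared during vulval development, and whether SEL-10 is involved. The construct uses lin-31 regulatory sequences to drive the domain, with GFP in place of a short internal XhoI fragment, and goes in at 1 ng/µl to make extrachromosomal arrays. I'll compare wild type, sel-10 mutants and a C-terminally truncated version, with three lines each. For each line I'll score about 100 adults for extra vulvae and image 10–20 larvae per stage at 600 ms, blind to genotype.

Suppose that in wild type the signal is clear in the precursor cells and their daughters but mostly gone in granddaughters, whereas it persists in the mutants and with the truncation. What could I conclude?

The first consideration is whether replacing the XhoI segment with GFP changes stability. It could shift the half-life somewhat, but the same replacement is present in every comparison. To explain the pattern, it would have to create a degradation route requiring both SEL-10 and the native C terminus. That is much less likely than preservation of normal recognition, since the C-terminal PEST region is where SEL-10-type ligases bind Notch proteins.

Signal could also fade through declining lin-31 transcription, dilution at division or array loss. These would have to act selectively on the full-length construct in wild type, across independent lines. Persistence at the same stage in both other groups argues strongly against them as the whole explanation, although falling synthesis could help set when the signal disappears.

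The supported conclusion is that the tagged intracellular domain is largely cleared by the granddaughter stage, and that efficient clearance requires SEL-10 and the C-terminal region, consistent with SEL-10-mediated degradation. More adults with extra vulvae in the stabilised groups would indicate that this turnover restrains signalling. The timing describes this reporter, and does not by itself show that degradation switches on at that stage or that binding is direct. The injections can proceed as planned.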